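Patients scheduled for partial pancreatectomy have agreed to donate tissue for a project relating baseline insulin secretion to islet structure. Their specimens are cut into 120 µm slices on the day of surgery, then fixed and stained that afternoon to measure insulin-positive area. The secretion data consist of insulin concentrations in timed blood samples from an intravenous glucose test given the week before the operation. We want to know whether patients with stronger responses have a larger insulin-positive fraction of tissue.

Calculate each patient's baseline response directly from the preoperative glucose test. Subtract mean fasting insulin from each subsequent value, and integrate over the first ten minutes by the trapezoidal rule.

Time since slicing would matter if secretion were measured from the slices themselves. Newly cut tissue responds poorly to glucose for a while and should spend about a day in oxygenated culture before supplying a baseline. In this project, the insulin came from a pancreas still inside the patient, a week before any cutting. The slices supply only anatomy, so same-day fixation will proceed as scheduled.

For the structural measure, divide insulin-positive area by total tissue area, pooling slices to give one value per patient. Staff scoring the images will be blinded to the blood results.

Plot the secretory response against this fraction and report the Spearman correlation with a confidence interval. Record the resected region, diagnosis and fasting glucose, since each may influence interpretation. Present the finding as an association in surgical patients, whose sampled tissue may not represent the whole gland.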